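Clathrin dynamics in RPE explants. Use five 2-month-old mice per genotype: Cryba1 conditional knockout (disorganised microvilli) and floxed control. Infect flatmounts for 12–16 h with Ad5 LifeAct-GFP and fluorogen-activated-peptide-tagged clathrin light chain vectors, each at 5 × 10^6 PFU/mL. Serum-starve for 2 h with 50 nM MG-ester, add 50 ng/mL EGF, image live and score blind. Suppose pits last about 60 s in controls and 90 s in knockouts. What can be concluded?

MG-ester enters cells and fluoresces when bound to the tagged light chain, so each pit is timed from its appearance to its disappearance. Altered microvilli might change vector uptake, but that mainly affects how many cells are labelled and how brightly. Lifetime is measured within labelled cells, and tagged light chain is generally well tolerated. To create this gap, dim labelling would have to hide a third of each control pit's life, which is unlikely for clearly trackable spots.

Provided the difference holds across mice, pits persist about 50% longer in Cryba1 knockout RPE under EGF stimulation. This indicates slower pit maturation or internalisation, although it does not identify the delayed step.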